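# Whisker-driven photostimulation targets sum light and touch linearly, while other targets fall short

When predicting calcium responses to combined two-photon photostimulation and sensory input, it is natural to discount every neuron for inhibition. In layer 2/3 barrel cortex of mice performing a task, however, the shortfall is selective. During bilateral whisker deflection, directly photostimulated neurons (targets) preferring the contralateral whiskers match the sum of their separate responses on average. Untuned and ipsilateral-preferring targets fall about 0.1 ΔF/F short. The shortfall is small in highly whisker-responsive targets and large in weakly or negatively responsive ones.

Whisker-responsive neighbours that are not targeted still need a discount. They lose about a fifth of their whisker-only response during photostimulation, and lose more where many activated targets are nearby. Contralateral-preferring neighbours are suppressed too, although the most responsive cells lose a smaller fraction.

Target suppression is greater when the network responds more strongly to the whiskers. Sensory-recruited inhibition is a likely but unproven explanation. Don't assume that well-driven targets escape inhibition, as supralinear excitation could mask an equal loss.

The pattern holds for group averages of light-activated targets, with GCaMP6s, soma-targeted C1V1 and 30 cells targeted at 6 mW each. Light is paired for 500 ms with bilateral deflection at discrimination threshold, and responses are read 500–1,000 ms after onset. The pattern isn't established for spike counts or for other indicators, powers, ensemble sizes, timings, whisker strengths, layers, areas or brain states.

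1. Separate light-activated targets from other cells, and split them by side preference before averaging. A rank-sum test between contralateral and ipsilateral trials at p < 0.05 works. Expect roughly two-thirds of activated targets to be untuned, even in ensembles chosen for tuning.

2. Measure the shortfall as D = P + S − C, where P, S and C are the mean responses to light alone, the bilateral deflection alone and both together. Randomly interleaving these three trial types and blanks, at about 15% each, works and leaves about 40% for unilateral whisker trials.

3. Check D for each class in a few pilot sessions, at your working power and one lower power. Look for D near zero in well-driven targets and positive in the rest, and see whether it changes with P.

4. If the pilot agrees, first try predicting P + S − D for untuned and ipsilateral-preferring targets, using your own D (expect about 0.1 ΔF/F under these conditions). For well-driven, contralateral-preferring cells that you directly photostimulate, start with P + S and no discount.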